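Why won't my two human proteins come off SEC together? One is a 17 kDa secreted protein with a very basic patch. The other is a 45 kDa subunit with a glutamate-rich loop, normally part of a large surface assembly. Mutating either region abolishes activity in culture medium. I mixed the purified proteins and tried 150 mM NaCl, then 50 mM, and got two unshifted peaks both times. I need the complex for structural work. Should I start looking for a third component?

What stands out is that you took a charged binding site out of a multivalent assembly. Avidity might support it in medium, while a single contact is screened by salt and pulled apart on the column. Your 50 mM could still be tenfold too high, and even 10 mM can be enough to lose most of a complex.

Before hunting for another component, dialyze both proteins against 20 mM HEPES, 5 mM NaCl, pH 7.2, and make that your running buffer. Avoid salty additions. Give the 17 kDa protein a twofold molar excess, chill for five minutes on ice, and inject unless it precipitates.

Its unbound fraction may never emerge, which is fine but proves nothing. You want both bands co-eluting on SDS-PAGE, unlike the individual controls. Strip the column with high salt afterward and re-equilibrate well.

These numbers aren't broadly established, so work upward through 10 and 20 mM to find your cutoff. Low salt can create spurious partners, so also try native MS in roughly 5 mM ammonium acetate. Even agreement there won't establish what happens on cells.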